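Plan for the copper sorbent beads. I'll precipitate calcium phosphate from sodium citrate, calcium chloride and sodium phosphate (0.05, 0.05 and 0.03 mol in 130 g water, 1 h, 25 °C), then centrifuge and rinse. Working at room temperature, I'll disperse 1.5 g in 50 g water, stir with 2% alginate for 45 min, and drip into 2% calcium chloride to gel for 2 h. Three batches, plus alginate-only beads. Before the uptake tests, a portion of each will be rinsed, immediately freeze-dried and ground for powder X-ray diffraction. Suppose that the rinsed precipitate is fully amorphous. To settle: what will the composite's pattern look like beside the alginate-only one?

Let's start with the clock. We have an amorphous solid that would eventually become apatite in water, and we keep it wet for roughly three more hours: dispersion, 45 min with alginate and 2 h of gelling. Unprotected amorphous calcium phosphate can convert on that timescale, so we need to ask what protects ours.

We made it with one citrate per calcium. Rinsing removes free citrate, but much of the bound citrate stays, hindering both dissolution and apatite nucleation. We then work at room temperature, without added phosphate or alkali, and surround the particles with alginate, whose carboxylates also tend to hinder crystal growth. The calcium bath raises the driving force somewhat, but to change the pattern we would need an appreciable fraction to crystallise despite those inhibitors. Over three hours that seems unlikely, and immediate freeze-drying effectively stops the clock. Days of wet storage would be another matter.

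Next, could we mistake something else for apatite? Sodium alginate and calcium chloride leave sodium chloride behind, and its strongest line, near 31.7° 2θ with copper radiation, sits almost on apatite's main reflection. Our rinse should remove most of it. Any remainder would give a sharp line with a partner near 45.4°, probably in the alginate-only beads too, whereas young apatite would give a broad cluster near 32° together with a peak near 26°.

So we should expect two essentially amorphous patterns. The alginate-only beads will show diffuse polymer scattering, mostly around 13° to 23°. The composite will show a weaker version of that background plus a broad calcium phosphate hump centred near 30°, with no distinct hydroxyapatite reflections, in all three batches. Diffraction cannot exclude a few per cent of tiny crystals, but we can reasonably describe the mineral as remaining amorphous in the freshly made beads.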